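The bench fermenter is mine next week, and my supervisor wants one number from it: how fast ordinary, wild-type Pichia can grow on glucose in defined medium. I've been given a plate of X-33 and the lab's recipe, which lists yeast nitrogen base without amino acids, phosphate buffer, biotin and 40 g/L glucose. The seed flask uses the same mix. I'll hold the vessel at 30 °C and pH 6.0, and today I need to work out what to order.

Two things go on the order: Y-11430 (CBS7435) and L-histidine. The first is the unmutagenized ancestor, and its rate is the one I can call wild type. X-33 is sold under that description, but it came from GS115 and has upwards of 70 mutations besides a partly working His4, C557G. Being His+ only means it can grow without histidine. It does so slowly, so our recipe would probably give me too low a maximum.

For X-33, then, filter-sterilized histidine goes into the seed flask as well as the vessel. How much do I need? Half of 40 g/L glucose is about 20 g/L dry cells, and a general yeast allowance of 10–15 mg per gram makes that 200–300 mg/L. A standard 40 mg/L would fall far short.

That is only an estimate, so I'll first try replicate flasks with none, 300 and 600 mg/L. Hourly readings will let me separate lag from the exponential slope of ln(OD). If 600 is no faster than 300, I'll use 300 in the fermenter and record both strain and dose with the result.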